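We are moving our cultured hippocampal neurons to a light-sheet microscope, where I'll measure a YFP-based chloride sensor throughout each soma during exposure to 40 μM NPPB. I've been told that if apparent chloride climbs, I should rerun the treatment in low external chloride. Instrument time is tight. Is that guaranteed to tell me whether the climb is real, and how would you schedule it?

No, but it supports a probable answer. NPPB elevates the baseline in these neurons, and low chloride largely prevents that, although the evidence amounts to a few cells lacking pH measurements.

Schedule matched runs with at least four minutes of vehicle and 3–4 minutes of drug. For the 8 mM chloride run, substitute 147.5 mM sodium gluconate and 2.8 mM potassium gluconate for NaCl and KCl, retaining 2 mM each of CaCl₂ and MgCl₂. Persistence would require pH and optical checks. Book both runs, expect the climb to disappear, and in that case report it as probably chloride.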